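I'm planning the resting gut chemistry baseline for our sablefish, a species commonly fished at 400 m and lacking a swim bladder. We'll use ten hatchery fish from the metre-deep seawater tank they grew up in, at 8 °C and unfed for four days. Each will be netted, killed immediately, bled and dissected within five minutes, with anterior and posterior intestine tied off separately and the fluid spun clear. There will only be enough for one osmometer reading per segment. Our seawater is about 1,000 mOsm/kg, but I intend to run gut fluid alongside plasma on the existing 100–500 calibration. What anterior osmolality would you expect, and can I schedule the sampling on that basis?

A marine teleost drinks seawater at about 1,000 mOsm/kg, but that is not what reaches its intestine. The oesophagus absorbs much of the salt while admitting little water, and further dilution occurs in the stomach. The intestine then absorbs salt and water together, keeping its contents close to plasma osmolality. With plasma probably around 320 to 370 mOsm/kg, anterior fluid should be similar or modestly higher.

Could a deep-water species be an exception? Fish living at depth accumulate trimethylamine oxide, which raises their internal osmolality. These animals, however, grew up in a metre of water, and even 400 m would not be expected to push plasma near 500. Decompression cannot disturb the samples either, since there is no ascent, let alone a swim bladder to expand.

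What else might raise the reading? Digesting food adds solutes, and passage is slow at 8 °C, but four days without feeding should leave little in the anterior intestine. Stress can alter drinking and ion balance, yet immediate killing and dissection within five minutes give little opportunity for that. Tying off the segments prevents mixing, and spinning removes mucus and carbonate particles. Magnesium and sulphate become concentrated towards the posterior end, but they largely replace absorbed sodium and chloride, so that fluid should also remain near plasma.

Does having only one reading justify a wider calibration? It would if values near seawater were plausible, but the expected values fall inside the existing range, which also suits the plasma comparison. An occasional anterior sample could approach the upper standard. That is a small risk to one value among ten fish, and it does not warrant a pilot animal or the added error of diluting tiny samples.

I would expect roughly 350 to 430 mOsm/kg anteriorly, as an estimate from general teleost physiology. Schedule the sampling on the existing 100–500 calibration.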